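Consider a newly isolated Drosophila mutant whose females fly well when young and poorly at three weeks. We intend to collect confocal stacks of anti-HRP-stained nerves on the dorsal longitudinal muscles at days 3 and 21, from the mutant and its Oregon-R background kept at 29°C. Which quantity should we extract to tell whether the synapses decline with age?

Each stack arises from antibody binding to neuronal membrane, including the membrane of boutons, or terminal swellings, with no detectable synaptic proteins. Let L be traced length, N all boutons, and P those carrying a synaptic marker. Nothing requires L to fall when P/N falls. In females of several flight-impaired mutants, P/N falls with age while L holds or rises. Other lines shorten, so a new mutant needs both measurements.

Obtaining P requires a second stain, for presynaptic Synapsin. N must be counted blind from anti-HRP alone, because finding boutons by Synapsin would force P/N toward one. Calculate F = 100 × P/N for each fly, with at least four flies per group and identical imaging settings.

Controls age too, and Oregon-R gains length by itself. The relevant contrast is therefore D = (old F − young F) in mutants − (old F − young F) in controls. Compute the same contrast for L, and measure flight separately, since markers can fall without detectable flight loss.

If both contrasts are clearly negative, length is usable. If D is negative while length holds or rises, make markers primary and add postsynaptic dPak.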